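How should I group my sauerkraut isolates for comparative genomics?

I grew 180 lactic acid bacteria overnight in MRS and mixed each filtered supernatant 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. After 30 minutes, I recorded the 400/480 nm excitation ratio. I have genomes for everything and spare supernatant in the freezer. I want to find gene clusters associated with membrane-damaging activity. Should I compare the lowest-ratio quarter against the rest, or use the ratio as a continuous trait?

Remeasure before doing either, because both groups could contain mislabeled isolates. Spent MRS often reaches pH 4–4.5 with around 100 mM lactate. Even mixed with your MES, that can dim pHluorin2 and erase both excitation peaks. The ratio then stops reporting membrane integrity, so producers can look inactive and non-producers active. Acid and lactate together can also kill the sensor.

1. Bring the supernatants to pH 6.2 with NaOH. Anywhere from 5.5 to 6.5 will do initially.
2. Mix 1:1 with buffered cells for 30 minutes. Include sterile medium, 10 µg/mL nisin for full permeabilization, and neutralized supernatants from a known producer and non-producer.
3. Read emission at 520 nm, exciting at 400, 440 and 480 nm.
4. In every well, including apparent negatives, require F440 < (F400 + F480)/2. This confirms the trough between the peaks, which survives permeabilization at pH 6.2.
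5. Mark failures as invalid, check their pH and repeat them. Compare full excitation scans of dim or borderline wells with the controls.
6. For valid wells, calculate R = F400/F480 and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). Call 50% or less a hit.
7. To identify inhibitors that spare membranes, add an equal volume of rich broth and compare the four-hour rise in absorbance at 600 nm with untreated and antibiotic controls.
8. Confirm hits with fresh supernatant adjusted precisely to pH 6.2, expecting that some may drop out.

Evidence for the spectral collapse is narrow, and its mechanism and frequency are unknown, so scan your producer control both raw and neutralized.

Then compare confirmed hits with valid negatives, leaving unresolved wells out. A negative applies only to this sensor, dose and culture condition, so that isolate could still carry a relevant cluster.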